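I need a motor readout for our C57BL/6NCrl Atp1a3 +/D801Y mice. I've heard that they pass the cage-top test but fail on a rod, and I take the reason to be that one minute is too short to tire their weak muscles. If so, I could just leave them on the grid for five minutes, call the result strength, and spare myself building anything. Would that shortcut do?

A grid time records how long a mouse stays attached, however it manages that. These mutants move less than wild types and sometimes hook their hind paws and wrap their tails, which probably helps them stay on. They might do that for five minutes too.

So I've been treating one possibility as settled. The cutoff might hide poor endurance, but grip could also be nearly normal, with the rod exposing dystonia or trouble with coordination or trunk control. What I can count on is that they fall much sooner from the rod despite unremarkable grid times. Another null result on a longer grid test would leave me where I started.

Here is what the job needs.

First, I'll film the ordinary grid test from an angle that shows paws and tail, and score movement, hooking and wrapping along with the time.

Second, if the mutants hold on differently or most mice time out, I'll add the rod. The task as a whole is the likely source of the discrepancy, and putting the same animals through both will tell me. I'll counterbalance the order and rest them in between.

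Third, I'll build it as specified, since support, height and required movement all change together. That means metal, 3 mm in diameter, 36 inches long, held between posts 24 inches above padding. Each mouse gets three trials with a 60-second ceiling.

Fourth, I'll note fall time, hindlimb lifting and distance traveled. Wild types tend to work their way to a post upside down, so I must score arrival as success.

Finally, if mutants drop early from the rod but not the grid, I'll know grid time is missing a deficit. My five-minute trial then becomes a useful check on the cutoff, and a grip meter will help me distinguish weakness from poor control.

I'll order the rod and keep the long hang as a follow-up.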